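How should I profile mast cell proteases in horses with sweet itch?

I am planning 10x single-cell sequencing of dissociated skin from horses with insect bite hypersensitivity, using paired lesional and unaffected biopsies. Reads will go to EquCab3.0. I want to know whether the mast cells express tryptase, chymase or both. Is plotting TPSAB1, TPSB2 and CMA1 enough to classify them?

In horse lung lavage, one of the strongest mast cell markers goes by the name RET in at least one EquCab3.0 gene set, while TPSAB1 and TPSB2 are said to be missing under those names. The marker is probably a tryptase, as its protein is reported to resemble the human enzymes closely. Skin on 10x is a different tissue and platform, so you need to see whether this applies. If it does, your three plots could make tryptase-expressing cells look negative.

1. Open the very annotation file used to build your counting reference, and search for RET, TPSAB1 and TPSB2. Do this for either NCBI or Ensembl, since the affected releases have not been pinned down. If a named tryptase has counts in your matrix, use it.
2. Pick out mast cells with MS4A2 and FCER1A, so that finding them does not depend on tryptase.
3. Rank their genes against all other cells by log2 fold change, and look for RET in the first 25.
4. Download the protein attached to that RET entry and align it with NP_003285.2 and NP_077078.5, the human tryptases. This is the deciding step, because expression alone cannot tell you what a gene encodes.
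5. Accept it as tryptase if it matches closely, is about 275 amino acids long, preserves the catalytic histidine, aspartate and serine, and has its counts in your mast cells. If it is a kinase of about 1,100 amino acids, keep the name and search the horse reference with the two human proteins instead.
6. Fix any mistaken mapping before orthologue or pathway work. Avoid renaming the row TPSAB1, since it could represent TPSB2, a related tryptase or several paralogues.

If the protein passes those tests, plot that row against chymase, label the axis "tryptase (annotated as RET)", and classify your cells from that plot.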